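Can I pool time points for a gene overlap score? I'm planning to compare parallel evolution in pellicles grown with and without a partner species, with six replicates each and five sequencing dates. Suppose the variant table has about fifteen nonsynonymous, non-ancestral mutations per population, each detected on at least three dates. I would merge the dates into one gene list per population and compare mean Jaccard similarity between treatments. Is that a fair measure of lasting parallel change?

Yes, pool them. Merging dates causes trouble when mutations detected just once add unshared genes, which swell the union in J = |A∩B| / |A∪B| without adding to the intersection. Every mutation in your table appears on at least three dates, so a filter for repeated detection would remove nothing and return exactly the same scores.

Calculate J for each pair within a treatment and take the difference between treatment means. Test it by shuffling treatment labels among whole populations, since pairs sharing a population aren't independent, and report that comparison.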